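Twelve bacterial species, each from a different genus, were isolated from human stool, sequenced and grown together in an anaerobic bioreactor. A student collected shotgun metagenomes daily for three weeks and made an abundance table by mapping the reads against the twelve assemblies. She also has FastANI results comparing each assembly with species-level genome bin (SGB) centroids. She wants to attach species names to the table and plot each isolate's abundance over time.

An abundance belongs to whichever reference collected the reads. How to link it to an isolate follows from what that reference was.

Suppose a table comes from a marker-based profiler such as MetaPhlAn. Reads from isolate i are counted under M(i), the SGB whose markers they match. Whole-genome comparison supplies a separate label, A(i). Looking up row A(i) retrieves the right abundance only if A(i) = M(i), and that equality can fail across a whole bin even when the database releases match. In that setting, one profiles simulated reads from members of every bin to learn M(i) before joining.

Here the reads were mapped against the twelve assemblies. Reads from isolate i are therefore counted under assembly i, and M(i) never enters the calculation. Changing the species name would change a curve's caption while leaving its values intact. There is no profiler label to reconcile, so the student can proceed in the ordinary way.

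1. Keep the assembly identifier as the key for each row of abundances.
2. Take each assembly's best FastANI hit and calculate its aligned fraction as matched fragments divided by total query fragments.
3. Accept the SGB name if identity is above 94% and aligned fraction is above 30%. These are working cutoffs for gut bacteria, so record the actual values too.
4. Leave any assembly that fails under its isolate identifier. Its abundance is still usable, because measuring it required no SGB.
5. Attach the names by assembly identifier. If the table holds raw read counts, divide each by its genome's length, then divide by the sum of those values within the sample to obtain relative genome abundance.
6. Plot each isolate's relative abundance against sampling day.

The resulting twelve curves already refer to the genomes she put into the reactor, with FastANI supplying their names.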